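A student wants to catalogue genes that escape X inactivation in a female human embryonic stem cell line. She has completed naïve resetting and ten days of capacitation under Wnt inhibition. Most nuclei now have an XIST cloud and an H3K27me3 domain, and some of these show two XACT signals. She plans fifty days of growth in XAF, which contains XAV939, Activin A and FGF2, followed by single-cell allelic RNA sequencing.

**1. What could inflate her catalogue?**

Erosion of inactivation reactivates silenced genes, which then resemble escapees. Despite continued Wnt inhibition, XAF cultures can lose XIST entirely within her schedule.

**2. What should she change?**

She should expand in E8, where XIST lasts longer, and sequence early. Evidence for this choice is thin, so she should stain again at three weeks and harvest.

**3. Which nuclei should count as eroded?**

Those missing both the XIST cloud and the H3K27me3 domain should count. Biallelic XACT alone is insufficient, because freshly silenced chromosomes sometimes keep transcribing it.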